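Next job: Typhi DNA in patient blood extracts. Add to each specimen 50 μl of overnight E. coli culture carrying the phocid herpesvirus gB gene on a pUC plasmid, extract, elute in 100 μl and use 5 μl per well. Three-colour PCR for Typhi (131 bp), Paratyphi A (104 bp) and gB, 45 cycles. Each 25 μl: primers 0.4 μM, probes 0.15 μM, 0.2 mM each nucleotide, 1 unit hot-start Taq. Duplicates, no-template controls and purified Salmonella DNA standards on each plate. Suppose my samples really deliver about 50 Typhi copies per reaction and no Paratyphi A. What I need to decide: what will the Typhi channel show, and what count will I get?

Consider what a Typhi template meets in your tube. Your spike contains roughly 10^8 E. coli, each with hundreds of pUC copies. A twentieth of the eluate therefore delivers around 10^9 gB templates, or 10^8 with poor recovery, alongside 50 of Typhi.

For the first few cycles, both double freely. By roughly cycle 15, gB approaches its plateau, while Typhi has reached only about a million copies and needs another 15 to 20 efficient cycles to show. Its own primers remain, and most nucleotides survive, but it now shares one unit of Taq with picomoles of gB product. That duplex greatly outnumbers and binds the enzyme, so Typhi stops doubling reliably. Your purified standards never face this competition, and the early gB curve will look reassuring.

I would expect a flat Typhi channel, or a late, shallow curve, giving you a false negative or a count far below 50. Dilute the spike roughly a millionfold, titrating to a gB threshold cycle near 30, and consider limiting its primers. Then confirm that 50 Typhi copies give the same threshold cycle with and without it. For extracts already spiked, run Typhi without the gB primers.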